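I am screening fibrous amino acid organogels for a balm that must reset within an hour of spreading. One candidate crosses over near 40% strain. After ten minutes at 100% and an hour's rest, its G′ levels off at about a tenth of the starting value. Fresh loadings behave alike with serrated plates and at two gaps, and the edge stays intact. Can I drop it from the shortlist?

Yes, drop it. A 100% test misleads when it shows good healing, because the network may have flowed without suffering the damage that spreading causes. Such a pass needs following up at around 700%. Your candidate has already failed the gentler challenge, so there is no apparent healing to be overstated, and harsher shear is unlikely to rescue it. Your plate, gap and edge checks also make an artefact improbable. Record its recovery as 100 × final G′/starting G′, note the strain and timings, and move to the next formulation.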